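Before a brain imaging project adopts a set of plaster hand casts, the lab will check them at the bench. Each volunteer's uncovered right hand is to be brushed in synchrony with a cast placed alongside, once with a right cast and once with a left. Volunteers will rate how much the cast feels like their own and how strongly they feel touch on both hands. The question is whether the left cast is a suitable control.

Most people would start by averaging the ratings, which could get a good control discarded.

1. Score the items separately. With rubber hands, the wrong side lowers ownership while touch ratings remain high, so expect averaging to blur the contrast with casts too.
2. Designate ownership as primary, because that is what the control should reduce.
3. Compare ownership between casts with a paired test, since each volunteer rates both.
4. Adopt the left cast if ownership is reliably lower, even with high touch ratings, because those do not demonstrate ownership.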